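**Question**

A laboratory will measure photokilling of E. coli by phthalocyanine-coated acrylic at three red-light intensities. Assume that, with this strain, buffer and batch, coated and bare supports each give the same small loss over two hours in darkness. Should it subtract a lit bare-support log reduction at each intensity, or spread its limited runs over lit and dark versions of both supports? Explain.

**Model answer**

Subtracting a blank is risky when the blank has an effect that the treatment lacks. The control compound PIR3.5, for unknown reasons, kills some leukaemia lines more readily than the inhibitor it accompanies, and so overstates the background.

Bare roughened acrylic can do likewise, probably by retaining cells that a fluorinated coating would leave suspended, so that subtraction understates killing. This requires the two surfaces to differ in their dark losses. Here they are equal.

With L as log reduction, the full estimate is [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]. The dark terms cancel, leaving the ordinary subtraction. The laboratory should take the first option, running lit coated and bare supports in triplicate at each intensity.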